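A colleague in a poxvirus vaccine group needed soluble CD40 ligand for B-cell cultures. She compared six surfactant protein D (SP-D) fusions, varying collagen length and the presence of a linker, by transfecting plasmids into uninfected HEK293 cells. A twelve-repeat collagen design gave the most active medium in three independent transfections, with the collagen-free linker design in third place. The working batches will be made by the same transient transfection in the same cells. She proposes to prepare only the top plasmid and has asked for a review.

Her proposal is sound. There is a circumstance in which I would question a collagen-containing winner, namely when the screen uses plasmids in poxvirus-infected cells and the final protein must come from a recombinant viral genome. Such fusions can lose enough expression in that move to fall behind a collagen-free design with a linker. Although the evidence is limited, it justifies building both viruses and choosing from their output.

Her batches, however, will come from the same plasmid, cells and transfection procedure as her screen. The gene never moves into a virus. She has already measured the production process, and carrying the third-ranked design forward would guard against a change that will not occur.

I recommend that she finish in the ordinary way.

1. Confirm that the comparisons used matching cell densities, DNA amounts, medium volumes and harvest times.
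2. Score each existing dilution curve by the dilution factor that gives a fixed signal below saturation, and check that the lead exceeds the variation between transfections.
3. Prepare the winning plasmid in quantity and verify its sequence.
4. Transfect the first working batch, including a small empty-plasmid culture as a negative control.
5. Titrate the harvested medium beside a saved screening sample to check that the larger culture performed as expected.
6. Run a reducing immunoblot to confirm a secreted product of the expected size. If a batch is weak, a faint band points towards yield, whereas a normal band points towards function or assembly.
7. Freeze single-use aliquots, and set the working dilution on B cells using a thawed one.

These are routine batch checks, and none requires a second construct. She wants the most activity per volume from transfected HEK293 cells, which is exactly what she ranked. She should go ahead with the twelve-repeat plasmid alone.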